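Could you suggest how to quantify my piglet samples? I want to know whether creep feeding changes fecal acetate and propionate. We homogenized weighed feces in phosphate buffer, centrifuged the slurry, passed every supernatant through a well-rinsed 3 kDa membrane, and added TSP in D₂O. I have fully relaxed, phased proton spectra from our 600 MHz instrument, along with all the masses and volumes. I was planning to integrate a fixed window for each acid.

Your plan is suitable. Fixed windows overestimate fecal metabolites when broad signals, probably from residual macromolecules, lie under the peaks at 1–5 ppm. That can happen in fecal water that has only been centrifuged, and in methanol–chloroform extracts, even when TSP is sharp. Your samples all passed through a 3 kDa membrane, which removes that material, so no extra background subtraction is needed.

1. Reference the spectra to TSP and make your usual phase and baseline checks.
2. Integrate acetate near 1.92 ppm and the propionate methyl triplet near 1.06 ppm. Keep the limits consistent and watch for overlapping peaks.
3. Calculate each tube concentration as (metabolite area/TSP area) × (9/3) × TSP concentration. TSP contributes nine protons, and each methyl signal represents three.
4. Use your dilution factors, extraction volumes and fecal masses to express the results per gram.
5. Compare the feeding groups, accounting for litter, since littermates share a feeder.

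Because every sample received the same preparation, you can interpret that comparison in the ordinary way.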